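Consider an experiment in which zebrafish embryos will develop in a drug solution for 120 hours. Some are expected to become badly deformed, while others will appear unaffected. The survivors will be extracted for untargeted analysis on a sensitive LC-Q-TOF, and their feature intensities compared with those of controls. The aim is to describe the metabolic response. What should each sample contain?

The telling detail is that one treatment produces visibly different animals. Severely deformed larvae differ metabolically from the rest, so the treated group is a mixture.

Let a metabolite have level A in deformed larvae and B in the others. If deformed larvae supply a fraction f of a pool's tissue, its level is

P = fA + (1 − f)B.

Measuring P cannot recover A and B. A large change in a few animals looks just like a small change in all. Extracting one scored larva makes f either zero or one, which removes the ambiguity.

Pooling would have to repay that loss with better measurements. However, features count only after passing blank, dilution and precision filters, and one larva can deliver roughly as many as ten. Laboratories disagree on this, so measure about five individuals and five pools of ten from one clutch, including blanks, dilutions and repeat injections.

If individuals retain your required metabolites with tolerable scatter, make each sample one scored larva. If they don't, use the smallest sufficient pool of a single phenotype.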